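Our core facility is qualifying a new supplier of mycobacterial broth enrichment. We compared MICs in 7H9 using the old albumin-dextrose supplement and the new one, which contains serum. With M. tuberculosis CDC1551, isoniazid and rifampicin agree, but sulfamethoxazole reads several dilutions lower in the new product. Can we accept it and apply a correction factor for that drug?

Discrepancies like this can arise when one medium carries vitamin B12 and the other does not. Serum contains it, whereas standard 7H9 has none. CDC1551 relies on MetE to recycle methylfolate because its other methionine synthase, MetH, is defective. B12 turns MetE off, apparently locking up folate and heightening sulfonamide susceptibility. Drugs outside the folate pathway would be expected to stay put.

A single correction factor would fail because the shift depends on genotype. Instead, set up CDC1551 and MetH-intact H37Rv in your old medium alone, with 1 µM cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. Run the new medium in parallel. Shield the vitamin from light, raise it until endpoints stop moving, and read only sets whose drug-free wells grow.

Divide the unsupplemented MIC by the B12 MIC. A high value for CDC1551 alone implicates B12, and persistence with methionine argues against simple starvation. Serum can have other effects, so this check is necessary. Report both MICs to clients planning macrophage work, since host cells seem to provide B12 too.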